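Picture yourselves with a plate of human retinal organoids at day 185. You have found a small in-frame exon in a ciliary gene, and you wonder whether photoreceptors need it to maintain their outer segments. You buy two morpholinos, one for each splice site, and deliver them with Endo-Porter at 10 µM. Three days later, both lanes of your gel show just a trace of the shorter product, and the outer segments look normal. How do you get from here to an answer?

Many of you will want to add more oligo, because monolayers have taught you that skipping peaks within a week. But in mature organoids it can climb for a month. Think of about a third of transcripts by week four from one dose, and better than half from weekly doses. Your gel may have caught only the foot of that curve.

Why so slow? Perhaps the oligo takes time to penetrate tissue and leave endosomes, and old mRNA takes time to disappear. Meanwhile, no cell division dilutes this very stable molecule. That explanation is untested, and the pattern itself rests on little evidence, so you will measure your own curve.

First, rank your two oligos in a brief concentration series. You may need toxic levels to separate them, which is acceptable for ranking alone.

Second, let toxicity set the working concentration. Measure lactate dehydrogenase release, starting near 10 µM. Damage tends to rise from about 25 µM.

Third, and this matters most, run one dose against weekly doses for at least four weeks, each with a matched control oligo. Write down every medium change, because feeding determines how long that single dose is available.

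Fourth, at each harvest, divide the skipped product by the sum of skipped and full-length, and multiply by 100. Use controls of the same age, since inclusion shifts during development. Confirm by qPCR: if inclusion starts nearly complete and total transcript holds steady, the percentage loss of exon-containing transcript should roughly match your gel.

Fifth, if your last point is the highest, sample longer to find the peak. If skipping falls short, extend or repeat treatment before you strengthen it.

Finally, examine outer segments at four weeks or later, and measure total mRNA and protein too. Even an in-frame skip can reduce protein, so compare with a knockdown of all isoforms before blaming the exon.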